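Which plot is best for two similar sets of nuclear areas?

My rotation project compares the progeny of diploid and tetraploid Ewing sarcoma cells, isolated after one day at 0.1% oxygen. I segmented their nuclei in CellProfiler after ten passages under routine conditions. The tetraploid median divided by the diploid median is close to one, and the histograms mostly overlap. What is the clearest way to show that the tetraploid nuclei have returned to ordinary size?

Best answer: Plot both against never-hypoxic diploids at passage ten, using log2(area / reference median) and identical bins. Untreated parental cells will do if you lack those.

Your overlap may mean that the diploid nuclei grew. That can happen passages after severe hypoxia, while unexposed diploids remain small. If both distributions sit above zero, both are enlarged. Support for this pattern comes from just one line, so compare early and current images of every fraction, including the reference, and check sort purity and present ploidy before claiming that anything reverted.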